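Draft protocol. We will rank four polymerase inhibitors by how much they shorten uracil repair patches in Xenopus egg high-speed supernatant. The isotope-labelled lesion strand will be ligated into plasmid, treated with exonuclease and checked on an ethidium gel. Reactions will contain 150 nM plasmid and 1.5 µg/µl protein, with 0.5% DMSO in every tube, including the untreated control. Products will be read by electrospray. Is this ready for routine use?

Comments. Solvent effects should not confound the ranking, since every tube receives the same DMSO.

The weak point is that the substrate enters the assay in whatever conformation assembly gives it. Conformation can restrict what enzymes do, and a response already near its floor leaves little room to detect inhibition.

These circles will be relaxed, which the ethidium gel will not reliably reveal. If the downstream sequence is GC-rich, your untreated control should consequently give almost nothing longer than 2 nt, and a compound that blocks only extended synthesis could be ranked as inactive. The extract's topoisomerases do not rescue this. With negatively supercoiled input, about two-thirds of patches are longer than 2 nt, an effect that probably arises as proteins bind the intact DNA. Please amend the protocol as follows.

1. Split the plasmid after exonuclease cleanup. Incubate one portion with gyrase and ATP for about three hours at 37°C, and the other without enzyme.
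2. Phenol-extract and precipitate both portions.
3. Confirm supercoiling on a chloroquine or intercalator-free gel.
4. Run an inhibitor-free time course on both forms, checking for complete repair at about an hour and for long patches on the supercoiled DNA.
5. Test each compound on both forms together, and report its ranking with the topology, downstream sequence and extract concentration.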